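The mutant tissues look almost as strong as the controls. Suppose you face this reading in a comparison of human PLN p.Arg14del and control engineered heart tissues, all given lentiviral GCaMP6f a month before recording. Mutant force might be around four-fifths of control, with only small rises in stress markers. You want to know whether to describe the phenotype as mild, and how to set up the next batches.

Force and stress readings from these mutants reflect a partly treated disease once GCaMP has been expressed for weeks. The sensor increases their force and lowers several metabolic and endoplasmic reticulum stress markers. Without it, expect about half of control force. Recording setup, age and viral exposure could explain some of the gap between a half and four-fifths, but the sensor improves mutant force even against empty virus.

1. Restore a sensor-free comparison, which is the essential fix. Divide each line's batch into an untransduced arm and a sensor arm. Begin with eight tissues in each, adjust for your variability, and repeat with independent differentiations.

2. Record post deflection for all arms on the same rig, holding tissue age, pacing rate and external Ca²⁺ constant.

3. Calculate R = mean mutant force / mean control force. Use the untransduced tissues for the deficit, 1 − R, and for stress markers.

4. Image Ca²⁺ in the sensor arms, and say that the findings apply under sensor expression. For a cross-check, briefly load flat, sensor-free cultures with Fura-2, bearing in mind that the dye also buffers Ca²⁺ and is not necessarily less biased. Include time to 80% decay, which is about 30% longer in dye-loaded mutants even though amplitude and decay constant are normal.

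5. Check before letting sensor-bearing tissues substitute for sensor-free ones with another mutation, background or sensor, since the rescue is known in spontaneously beating p.Arg14del tissues of one background. Add dose-matched empty-virus arms, inspect absolute forces, and calculate I = R(sensor) / R(empty virus). A value above one indicates masking. Obtain its confidence interval from a batch-adjusted genotype-by-virus interaction on log force. Accept the substitute force readings only when that interval excludes a meaningful shift and empty virus leaves R essentially unchanged.

Hold back the word "mild", and base your statement of severity on the untransduced tissues.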